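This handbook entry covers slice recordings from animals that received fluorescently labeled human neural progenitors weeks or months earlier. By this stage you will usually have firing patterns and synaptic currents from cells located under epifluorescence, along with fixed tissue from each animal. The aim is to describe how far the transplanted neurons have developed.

Cells enter these datasets because they still glow. Differentiating neurons can silence reporters, even at AAVS1, so the recordings may understate maturity and connectivity.

1. Select neurons by human nuclear antigen and NeuN with the reporter hidden, so that brightness cannot influence you.
2. Count the fraction whose unamplified fluorescence would allow patching. Evidence on this loss is sparse, so you need each animal's own figure.
3. Patch dark graft cells and verify their human identity afterward, because only recording shows whether they behave differently.
4. Label fluorescence-guided results as reporter-positive, because more mature neurons may be missing.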